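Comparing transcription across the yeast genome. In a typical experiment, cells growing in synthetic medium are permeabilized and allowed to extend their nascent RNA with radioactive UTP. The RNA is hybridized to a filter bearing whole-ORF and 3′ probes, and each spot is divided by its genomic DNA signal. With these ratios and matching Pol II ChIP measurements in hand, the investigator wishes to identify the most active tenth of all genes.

Sorting these ratios favors short genes, because run-on signal decreases with length more steeply than polymerase occupancy does. Removing the offset between probe designs leaves this gradual distortion untouched. Instead, express both assays as z-scores of log2 signal and fit lowess curves against ORF length, separately for each design. Rank genes by run-on z − (run-on curve − ChIP curve). This retains ChIP's slight trend, which is assumed to be real. Evidence is limited to one platform, so inspect your own curves and omit the adjustment if they agree.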